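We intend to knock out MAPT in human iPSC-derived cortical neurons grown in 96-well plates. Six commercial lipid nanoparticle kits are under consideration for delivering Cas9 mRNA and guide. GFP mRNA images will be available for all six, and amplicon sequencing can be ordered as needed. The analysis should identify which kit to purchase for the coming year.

**Primary outcome.** Kits will be ranked by indel frequency at MAPT. No kit will be eliminated for being dimmer, because in such neurons a formulation giving several times more GFP can deliver less than half as much editing. The images will serve only to document delivery and visible toxicity.

**Treatment.** Every kit will carry Cas9 mRNA and the same chemically modified MAPT guide in equal masses. Triplicate wells of 20,000 neurons will each receive 125 ng total RNA in 100 µL.

**Timing.** Survival will be noted and DNA collected on day 14 for all kits. A day 4 sample would underestimate editing, which has not plateaued by then.

**Reporting.** Editing and survival will be tabulated side by side. How often fluorescence and editing disagree is unknown, so we make no prediction about whether they will here.

**Purchase.** We will retest the highest-editing kit with acceptable survival, using newly made particles and a separate differentiation. If its performance holds, we will buy that kit, regardless of its GFP rank.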